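# Keep buried residues in the background for epitope propensities

When you predict B-cell epitopes by summing amino acid propensities over an antigen structure, excluding buried residues from the propensity table lowers AUC measured over all residues. Comparing epitopes only with other surface residues therefore costs performance. With propensities alone, expect to lose little at a relative solvent accessibility (RSA) cutoff of 1%, a few hundredths of AUC at 5%, and nearly a tenth at 10%. Adding a separate, refitted exposure term does not fully recover the loss.

Build the predictor with an unfiltered table, fitting within training folds split by homology.

1. Use every non-epitope residue as background, including buried ones.
2. For each amino acid, take the log of its epitope frequency divided by its background frequency.
3. Score each residue by summing these values, without sequence smoothing, within a Cα distance of about 22 Å, with weights falling from 1 at the centre to 0.2 at the edge.
4. Subtract the neighbour count in the half-sphere facing the side chain, tuning its radius and weight. Expect this exposure term to add about 0.01 AUC.
5. Where possible, score the biological assembly, and remove other known epitopes from the negatives when evaluating. Together these raise measured AUC modestly.

The likely explanation for the loss is that filtering removes the surface-versus-core signal, which all-residue AUC rewards. Unfiltered scores correlate with exposure, and filtering shifts weight onto the exposure term. However, filtering also shrinks the training set, so a noisier table could explain the part that exposure cannot restore. Keeping buried residues helps either way.

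If you want to filter, or use another predictor, compare three tables on identical held-out families, with and without refitted exposure: unfiltered, filtered at 10% RSA, and randomly thinned to the filtered epitope and background counts. Repeat the thinning about twenty times. If filtering scores below nearly every thinned table, sample size alone cannot explain the loss, so keep buried residues. If thinning hurts similarly, keep them and retest with more data. Adopt filtering only if it beats the unfiltered table consistently across families.

This advice applies to summed propensities on antigen chains from antibody-bound structures, though even the unfiltered predictor can score below chance on some glycoproteins. The advantage over filtering is not established for unbound structures, biological assemblies, nonlinear models, surface-only AUC or precision among top-ranked residues.

To learn which amino acids antibodies prefer over other surface residues, use an exposed background. To test whether a feature marks epitopes beyond accessibility, match the background by exposure. To rank all residues of an antigen with summed propensities, keep the buried residues in.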